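A preparation step often removes more than intended, while the sturdiest components stay put and reassure us.

Microbiologists identify proteins on a bacterium's surface by seeing which ones an added protease destroys. If the envelope leaks, internal proteins vanish too and are miscounted as exposed. An anchored control protein can survive regardless, possibly because it is harder to reach.

Microscopists use detergent to let antibodies into Toxoplasma cysts. Continuous exposure can remove a protein from the rim of older cysts, although the wall still stains, so the protein seems to have moved inward. In both cases, what survives says little about what was vulnerable.

**Exercise.**

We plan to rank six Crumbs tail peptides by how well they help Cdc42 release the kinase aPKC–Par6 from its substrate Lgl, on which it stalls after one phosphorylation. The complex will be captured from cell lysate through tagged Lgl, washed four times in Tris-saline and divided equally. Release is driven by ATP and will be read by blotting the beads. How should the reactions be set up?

**Solution.** Washing is also a removal step, and it can take loosely held passengers along with the contaminants. The protein bands, like the anchored control and the cyst wall, will look fine. The likely casualty is ADP left from the first phosphorylation, whose slow departure the regulators appear to accelerate. Isolated complexes behave as mostly empty, so ATP alone releases about 80% within minutes, and good and poor peptides would tie.

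Briefer detergent exposure preserves the cyst protein, but here you can put the missing component back. Preload the beads with 10 µM ADP in buffer containing 10 mM MgCl2, trying 10–15 minutes. At 16 °C, add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, then immediately 100 µM ATP. Sample over 15 minutes and compare initial rates. Ranking is an untested use, so first confirm that preloading suppresses release by ATP alone and that wild-type regulators restore it.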